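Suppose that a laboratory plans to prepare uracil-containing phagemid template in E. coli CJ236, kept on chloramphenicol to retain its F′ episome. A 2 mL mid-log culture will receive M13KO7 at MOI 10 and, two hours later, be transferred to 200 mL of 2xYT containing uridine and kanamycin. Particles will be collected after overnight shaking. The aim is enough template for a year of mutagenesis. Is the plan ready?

The usual concern is loss of the episome needed for infection, but chloramphenicol selects for it.

Less conspicuous is the hundredfold expansion between treatment and harvest. Any process arranged like this depends on production persisting through repeated division. Where it doesn't persist, the large vessel supplies far less than its volume promises.

Here, just 2 mL of infected cells must found the whole producing population, and a poor harvest might be wrongly blamed on uracil incorporation. The reason for suspicion is that in DH12S with the same helper, yield can follow the number of cells initially infected. Infection near OD600 0.6 gives several-fold more than at 0.05–0.1, while dilution can abolish production despite excess helper. Fading across generations is a possible cause. Laboratories report mixed results, and other strains are diluted successfully, so the behaviour of CJ236 cannot be assumed.

The plan therefore needs a pilot. Infect small cultures at 0.1 and 0.6 at a fixed MOI, and dilute a portion of each a hundredfold after two hours. Next day, digest particles from 1 mL of each and compare them on a 0.7% gel. If dilution preserves a strong band, proceed. Otherwise, infect all 200 mL at the better density, with an MOI of 3–5, and leave it undiluted.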